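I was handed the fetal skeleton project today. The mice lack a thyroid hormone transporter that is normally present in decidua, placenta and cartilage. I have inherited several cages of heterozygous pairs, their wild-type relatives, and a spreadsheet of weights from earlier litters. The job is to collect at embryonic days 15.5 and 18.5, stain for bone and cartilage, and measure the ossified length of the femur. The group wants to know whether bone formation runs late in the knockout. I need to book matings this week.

Late compared with what? My instinct is to use wild-type siblings, but they share a carrier mother whose decidua may handle hormone differently. If the whole litter runs behind, I could find identical femurs and wrongly call them normal.

So I will also pair those wild-type relatives, on the same nights and for both ages, matching age and parity. The spreadsheet gives me a first estimate of between-litter variance, and I must count dams as my replicates between crosses.

That makes four groups, with the two kinds of wild type kept apart. I will measure blind and fit each day separately, using cross, genotype, sex, litter size and a random litter term. Null minus sibling wild type tells me what the fetus's own genotype does. Sibling wild type minus wild type from the added pairs tells me what the cross does. Their sum answers the group's question.

I only know of this happening with Dio3, so my wild types may well agree. If they differ, I will check plug timing and litter sizes, then report both baselines.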